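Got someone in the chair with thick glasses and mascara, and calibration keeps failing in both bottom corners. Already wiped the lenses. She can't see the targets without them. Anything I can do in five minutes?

Yes. Keep the glasses on and start with the lashes. When she looks down, her lids drop and the tracker can mistake mascara for pupil. Have her look at each bottom corner while you watch the eye image for 20 seconds, then use the matching fix. With no eye image, go in order.

1. If the pupil marker jumps to the lashes, raise her seat and chinrest only if she is sitting too low, and otherwise raise the monitor a few centimetres so she looks down less. Tighten the pupil threshold if you can. If she is willing and you have remover, have her take the mascara off, which takes about two minutes and is the surest fix.

2. If glare covers the pupil or corneal reflection, have her lift the arms of her glasses slightly off her ears to tilt the lenses. Folded tissue will hold them there. Switch off any lamp reflected in them.

3. If the frame or lens edge cuts across the eye, have her reseat the glasses, then adjust the camera until it sees through clear lens.

4. If only one eye drops out, track the better one alone.

Ask whether they are progressives or bifocals, because the reading segment can cause exactly this failure. If so, use single-vision glasses or contacts if she has some that work at screen distance.

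Recalibrate after adjusting, accepting each point manually once her gaze is steady. If it still fails at three minutes, shrink the calibration area to about 70 to 80% of the screen, or use five points if your protocol allows. Validate where your stimuli actually appear, since an easier calibration can hide bad corners. Use your study's error limit, typically about 0.5° on average and 1° at worst.

If that area passes, run her and log the changes. If not, rebook without mascara and with contacts or single-vision glasses.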